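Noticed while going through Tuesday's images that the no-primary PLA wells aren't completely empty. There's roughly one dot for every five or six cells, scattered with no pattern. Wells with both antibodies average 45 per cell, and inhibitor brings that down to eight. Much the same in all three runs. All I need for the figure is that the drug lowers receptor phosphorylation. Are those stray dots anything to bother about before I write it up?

No, that's a very clean background. Occasional dots are expected when the PLA probes stick nonspecifically or land close together by chance. Yours come to about 0.2 per cell, under 0.5% of the uninhibited signal and about fortyfold below the inhibitor wells. The drop from 45 to eight is about 82% with or without subtraction, so go ahead and write it up.

For the figure:

- Show the uncorrected counts with the no-primary control alongside, and use identical display settings for the representative images.
- Plot the mean from each run and do the statistics on those, paired by run with n = 3, because cells within a well aren't independent replicates.
- Describe the result as an 82% reduction in phospho-receptor PLA signal, since dot counts aren't necessarily proportional to phosphorylation. The remaining eight could include both residual phosphorylation and nonspecific primary binding.

If you already have a total receptor blot or stain, include it to show that the drug isn't simply lowering receptor levels. For the stray dots, one line in the legend is enough: "Controls lacking primary antibodies averaged approximately 0.2 puncta per cell."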